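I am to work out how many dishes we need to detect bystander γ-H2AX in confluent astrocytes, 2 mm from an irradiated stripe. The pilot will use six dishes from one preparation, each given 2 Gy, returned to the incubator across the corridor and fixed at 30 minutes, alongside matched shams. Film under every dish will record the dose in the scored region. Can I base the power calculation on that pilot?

Scattered radiation is the obvious worry, but the film will let me account for it.

I am less sure about the corridor, because the liquid will slosh while the cells are still signalling. When cells pass a message along by each releasing more of it, they probably rely on it collecting in the still fluid just above them. Stirring would then weaken the chain more than it would speed delivery.

In brain endothelial monolayers, moving dishes can reduce bystander damage even millimetres from the field. Astrocytes also relay signals through ATP and calcium, so I suspect the same, although the evidence is thin and may not transfer. If it does, my pilot will understate the effect, and I could order far too many replicates or abandon a real response. Shams won't warn me, since they have no radiation signal to lose.

I will therefore split the pilot. Half the dishes will stay warm and motionless at the irradiator, in unchanged medium, until fixed there. Half will cross the corridor. Both sets get their own shams and fixation at 30 minutes. Over a band chosen now, 1.5–3 mm, stationary excess over sham minus moved excess will estimate the handling bias. I will size the main experiment from the stationary dishes, adding more if their variance is uncertain, and run it without moving them.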